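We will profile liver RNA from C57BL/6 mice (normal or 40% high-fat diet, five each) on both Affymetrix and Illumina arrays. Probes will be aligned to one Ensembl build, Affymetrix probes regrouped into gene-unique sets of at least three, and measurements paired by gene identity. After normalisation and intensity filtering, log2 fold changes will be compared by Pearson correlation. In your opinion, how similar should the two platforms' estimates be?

Let's start with what cancels. Each platform has its own probe affinities, but we take a ratio between diets within each platform, so those largely divide out. Background and saturation don't, and they compress fold changes differently. Since Pearson correlation ignores uniform scaling and we filter dim probes, we should mostly see a slope different from one.

Next, pairing by gene could leave us comparing different exons or transcript ends. That matters when diet affects those transcripts differently, or a probe misses the expressed form. To spoil the overall correlation, this would have to involve a large share of responsive genes. Most liver genes have a dominant transcript, and realignment and filtering remove many bad probes, so we expect scattered outliers.

Then we have all the genes that barely respond. Their fold changes contain much platform noise, which dilutes the correlation. However, high-fat feeding gives us real shifts in lipid metabolism, and using the same RNA means that both platforms share the variation between mice.

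So we should expect good agreement, roughly 0.6 to 0.8 across well-expressed genes and around 0.9 among clear responders. Those genes should nearly always move in the same direction, although their exact magnitudes will differ.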